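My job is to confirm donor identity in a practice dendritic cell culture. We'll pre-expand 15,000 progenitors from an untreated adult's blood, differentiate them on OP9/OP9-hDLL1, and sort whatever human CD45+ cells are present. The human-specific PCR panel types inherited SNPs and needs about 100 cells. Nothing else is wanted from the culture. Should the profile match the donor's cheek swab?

Mouse feeder DNA won't confuse things, because the panel is human-specific. I do notice that we're using a method developed for another cell source, which can mean poor growth if the new cells need different support. Non-mobilized progenitors can stall in cytokines and on OP9-only stroma, probably for that reason, and can yield about tenfold more on human marrow stromal cells with OP9-hDLL1. Labs differ on this, so my routine sort count will show how ours fared.

But poor growth changes the number and types of cells, and leaves their inherited SNPs alone. I need only 100 human blood cells of any kind. I expect a match, then, and will keep the culture as planned. I'll sort the CD45+ cells, run them beside the swab DNA, and investigate any mismatch as a possible sample mix-up.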